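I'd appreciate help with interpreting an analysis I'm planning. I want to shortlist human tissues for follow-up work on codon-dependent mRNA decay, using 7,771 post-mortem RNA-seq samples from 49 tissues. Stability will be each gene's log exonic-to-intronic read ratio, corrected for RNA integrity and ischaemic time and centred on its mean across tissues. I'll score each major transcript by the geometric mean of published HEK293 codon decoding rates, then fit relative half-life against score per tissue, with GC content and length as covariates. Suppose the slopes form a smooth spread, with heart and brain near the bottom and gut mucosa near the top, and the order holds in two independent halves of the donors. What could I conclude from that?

Let's walk a sample from donor to sequencer. It sits ischaemic, is fixed or frozen, and goes through extraction and probably oligo-dT capture. Waiting lets RNA decay, preservation can alter nuclear RNA recovery, and capture favours the 3′ ends of broken transcripts. All of these affect exon-to-intron ratios, and splitting donors would reproduce any tissue-specific bias. However, a uniform shift only moves our intercept. To reorder slopes, handling must track codon score after we adjust for integrity, ischaemic time, GC content and length, which cover its main routes. Some residue could swap neighbours, but reversing the extremes is unlikely, especially as heart and brain land together despite very different composition.

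Then we have the HEK293 rates, which carry that line's tRNA pool and any effects of ribosome-profiling reagents. Could the ranking reflect our ruler? We use the same ruler everywhere, so random errors mostly flatten all the slopes together. To create the order, it would have to fit gut much better than heart or brain. Gut mucosa and HEK293 both proliferate, so some advantage is plausible, but human tissues share broadly similar anticodon pools and the same wobble rules. We would need substantial reshuffling of fast and slow codons, and modest differences are likelier. Rescoring with an independent codon metric is a cheap check.

We also need to read the axis correctly. Centring each gene removes the codon effect shared across tissues, so each slope is a departure from the average. A negative slope in heart need not mean that fast codons destabilise its transcripts.

Assuming higher scores mean faster decoding, we could conclude that codon score and inferred stability are coupled most strongly in gut mucosa and most weakly in heart and brain, along a reproducible continuum. That is a sound basis for shortlisting both ends, perhaps with one intermediate tissue. Direct decay measurements on synonymous reporters would then test whether codons cause the difference.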